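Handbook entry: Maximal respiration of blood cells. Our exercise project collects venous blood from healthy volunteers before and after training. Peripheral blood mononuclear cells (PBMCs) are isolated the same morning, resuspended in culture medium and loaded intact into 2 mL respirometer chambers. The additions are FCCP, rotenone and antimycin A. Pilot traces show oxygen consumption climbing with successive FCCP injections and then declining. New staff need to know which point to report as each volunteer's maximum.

Report the highest stable rate in the FCCP titration, corrected for residual oxygen consumption.

Picking a peak is misleading when the reagent is digitonin and the aim is to permeabilize PBMCs. The detergent dose that maximizes respiration on succinate and ADP can later depress uncoupled capacity, so it has to be chosen from complete runs. These cells are measured intact and receive no detergent, so the ordinary uncoupler titration is appropriate.

1. Keep the interval from blood draw to measurement similar at both visits, so that storage does not masquerade as a training effect.
2. Calibrate the oxygen sensors in the assay medium at 37 °C and correct for instrumental background, because PBMC fluxes are small.
3. Count the cells and load at least 10 million per chamber. Sparse suspensions can give falsely low capacities.
4. Close the chamber and wait for a steady signal. This gives routine respiration on the cells' own fuels and those in the medium.
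5. Inject FCCP in small increments, letting the rate settle each time. The amount required varies between samples, and one large injection can overshoot it.
6. Stop when another increment gives no increase or a decline, and mark the highest plateau. Excess FCCP inhibits respiration, which accounts for the downturn in the pilot traces.
7. Add rotenone and antimycin A. The oxygen consumption that remains does not come from the respiratory chain, so subtract it from both the routine and maximal rates.
8. Express the corrected rates per million cells and record the FCCP concentration used. Compare each volunteer's two visits, since pairing removes much of the variation between people.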